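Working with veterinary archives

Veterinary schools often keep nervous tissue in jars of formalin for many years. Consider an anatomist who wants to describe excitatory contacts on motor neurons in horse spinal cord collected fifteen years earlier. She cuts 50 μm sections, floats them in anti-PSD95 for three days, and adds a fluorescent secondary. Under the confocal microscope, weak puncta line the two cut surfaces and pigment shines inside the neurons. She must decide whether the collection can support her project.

Such an image is easily read as evidence that storage destroyed the antigen. However, antibody depletion or sluggish diffusion through cross-linked tissue could also produce it, and a second supply of primary often recovers the missing label without retrieval or clearing.

Sections first receive 18–24 hours of ultraviolet light in phosphate-buffered saline to suppress autofluorescence. They spend 30 minutes in 0.3% Triton X-100 and two further hours with 2% horse serum added. Primary is used at an ordinary 1:200–1:250 for 72 hours, with shaking at 4 °C. The essential step is then to exchange it for freshly diluted primary and incubate for 72 hours more. Washing and two hours of secondary at room temperature follow. Sections of 100 μm call for three primary and two secondary applications, and thicker ones are untested.

The procedure has mainly descriptive support from human brain, so horse cord requires its own validation. Serial sections given one to three applications are imaged alike beside no-primary controls. Success means crisp puncta at every depth, and failure after three justifies a different antibody.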